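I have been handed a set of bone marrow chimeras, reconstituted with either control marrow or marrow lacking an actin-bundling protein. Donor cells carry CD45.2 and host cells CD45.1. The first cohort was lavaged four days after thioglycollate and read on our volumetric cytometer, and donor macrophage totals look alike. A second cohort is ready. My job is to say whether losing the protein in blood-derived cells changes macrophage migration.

Chimeras settle which cells carry the mutation, but my readout is still a pool whose size is roughly influx divided by per-cell loss rate. Sluggish cells could arrive slowly, leave slowly and total the same. That explanation is unproven, so I need to test movement itself.

On day 4, I will randomize each marrow group to intraperitoneal PBS or LPS (1.25 µg in 250 µL), using a batch piloted to lower control counts clearly. Four hours later, I will count live, donor-derived F4/80-positive lavage cells, excluding eosinophils. Retention is the LPS geometric mean over the PBS geometric mean. Exponentiating the marrow-by-treatment interaction on log counts gives Q, mutant retention over control retention. Values above 1 suggest impaired exit.

Whatever Q is, LPS-unexposed donor macrophages go onto 5 µm transwells for 18 hours, with and without 10 ng/mL MCP-1 below, and I will compare each condition separately.

I can report altered migration if Q's confidence interval excludes 1 and the transwells agree. Reporting normal migration requires both assays' intervals to fit equivalence margins chosen beforehand.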